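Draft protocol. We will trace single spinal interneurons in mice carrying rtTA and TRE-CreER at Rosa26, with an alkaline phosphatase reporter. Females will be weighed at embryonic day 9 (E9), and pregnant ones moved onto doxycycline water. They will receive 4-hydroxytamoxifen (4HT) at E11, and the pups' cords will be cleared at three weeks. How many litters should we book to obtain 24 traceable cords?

Comments. The number depends on the usable fraction, and that depends on a promoter which this schedule leaves unused through early development. Such a promoter can stop answering its inducer, probably because it is epigenetically silenced.

Here the Tet promoter waits nine days. In retina, these alleles give few or no cells when doxycycline begins after about E5, even with large 4HT doses. Spinal cord may differ, but if it behaves alike, you could book many litters and collect mostly blanks. Doxycycline probably has to begin about a week before recombination is wanted, so settle that before counting animals.

1. Time treatment from the plug, without waiting for weight gain.
2. Pilot an E3 start, within the retinal window of E2–E4, beside your E9 start. Try 1 mg/mL until E12, with identical 4HT doses at E11.
3. Include doxycycline-only litters to measure background.
4. If only the early start labels well, adopt it and titrate 4HT.
5. Divide 24 by the fraction of traceable cords, and collect at least that many across several litters.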